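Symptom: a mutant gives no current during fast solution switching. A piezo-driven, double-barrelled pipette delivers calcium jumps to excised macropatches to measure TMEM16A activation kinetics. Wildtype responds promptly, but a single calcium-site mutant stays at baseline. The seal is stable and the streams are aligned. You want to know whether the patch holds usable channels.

Load one barrel with chelator-free saline containing 10 mM CdCl₂ and give a sustained application last, at +60 mV. Stronger calcium jumps are unreliable here, because wildtype potency does not predict mutant potency. You need the activator that the mutation spares most. Cadmium has roughly one-thousandth of calcium's wildtype potency, but opens mutants resistant to 10 mM calcium or strontium, even without an engineered cysteine. Current that washes out, and that untransfected patches lack, indicates functional channels with a calcium activation defect. Continued silence does not prove that channels are missing.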